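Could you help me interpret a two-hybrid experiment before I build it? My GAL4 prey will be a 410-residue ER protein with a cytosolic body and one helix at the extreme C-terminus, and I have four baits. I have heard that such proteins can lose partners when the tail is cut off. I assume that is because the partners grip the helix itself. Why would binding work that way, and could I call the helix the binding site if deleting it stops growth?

The loss is real, but its cause is less secure than you assume. Intact LsNAC069, a tail-anchored lettuce transcription factor, interacts selectively in standard GAL4 assays. Removing roughly its last 30 residues abolishes the signal, and the interactions confirmed in plant cells also require that region. Your protein may or may not follow suit.

Direct contact with the tail is plausible, but the tail could equally serve to bring both proteins to one membrane. Some growth might even come from helices associating rather indiscriminately. A deletion would stop growth in each case, so it cannot choose among them.

Build a full-length prey with its native stop codon and a second ending just before the helix, both with the activation domain at the N-terminus. Test them against all four baits on histidine and adenine selection, include empty vectors and an unrelated protein, and blot for expression. Follow up hits by co-localization and reciprocal co-immunoprecipitation. If the deletion is expressed and only the intact prey supports growth, write that the signal requires the anchor region, and leave "binding site" out of your conclusion.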